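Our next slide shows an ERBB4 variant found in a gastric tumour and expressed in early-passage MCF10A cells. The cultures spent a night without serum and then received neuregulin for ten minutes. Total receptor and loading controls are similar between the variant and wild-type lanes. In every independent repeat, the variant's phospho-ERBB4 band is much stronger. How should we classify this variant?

Think about when this protocol misleads us. An activating variant can look the same as wild type after a short pulse and reveal itself only after days of deprivation. If these lanes matched, we would have to withhold judgement and blot again after eight days without EGF.

But these lanes differ, and they differ every time. The assay has not hidden this variant's activity, so we can read it in the ordinary way.

Take exposures within the linear range and subtract background. Divide phospho-ERBB4 by total ERBB4 in each lane, then divide the variant's ratio by the wild-type ratio from the same treatment. Because receptor levels are similar, that stronger band means more phosphorylation per receptor. Show the individual repeats and report total receptor alongside them.

We classify the variant as activating, and state that we measured it after acute neuregulin stimulation. Increased growth would strengthen the biological case, but we need no eight-day blot to accept this result.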